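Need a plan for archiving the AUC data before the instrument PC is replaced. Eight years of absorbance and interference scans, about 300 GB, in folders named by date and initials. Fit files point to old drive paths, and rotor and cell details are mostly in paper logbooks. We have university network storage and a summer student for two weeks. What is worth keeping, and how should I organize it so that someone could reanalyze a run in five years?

Keep everything, since 300 GB is small. First copy it untouched to read-only network storage, verify checksums, and put a second copy elsewhere. Image the old PC too, and save software installers.

In a working copy, give each run a folder named by date, initials and sample, with subfolders for raw scans and analysis. Preserve scan filenames, and record old paths rather than editing fit files.

Have the student scan the logbooks first, then build one CSV index covering run, owner, rotor, cell, centerpiece, sample, concentration, buffer and logbook page. Prioritize published and active projects, adding density, viscosity, partial specific volume and exported fits. Sample and buffer identities are the hardest things to recover later.

Before the PC goes, have someone refit three runs on another computer using only the archive.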